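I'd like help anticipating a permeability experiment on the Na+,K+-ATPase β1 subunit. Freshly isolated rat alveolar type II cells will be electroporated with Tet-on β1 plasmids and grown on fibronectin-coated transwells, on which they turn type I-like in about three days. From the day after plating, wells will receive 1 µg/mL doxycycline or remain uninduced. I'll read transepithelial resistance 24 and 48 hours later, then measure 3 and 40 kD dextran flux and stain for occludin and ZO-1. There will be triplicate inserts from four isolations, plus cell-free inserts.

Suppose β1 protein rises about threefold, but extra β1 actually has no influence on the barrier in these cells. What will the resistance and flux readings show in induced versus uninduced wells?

Your two groups share the isolation, electroporation, plasmids and coating, so the main difference besides β1 is doxycycline itself. If it altered the transition to type I-like cells, that would not cancel, because you are measuring while the barrier is forming. However, 1 µg/mL is only about 2 µM, below the tens of micromolar generally needed for substantial metalloproteinase inhibition. Mild effects on mitochondrial translation are possible, but they would have to delay spreading or junction assembly appreciably within 48 hours. That is unlikely against the strong drive to differentiate on this substrate. Empty-vector wells with and without doxycycline would check it if a difference appeared.

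Resistance also depends on transcellular ion movement, but tripling β1 will not triple pump activity, which also requires the α subunit, and your dextran measurements independently test the paracellular route.

I would expect induced and uninduced wells to be indistinguishable within ordinary scatter. After subtracting the cell-free value, resistance should rise similarly in both between 24 and 48 hours as the monolayers mature. Flux should also match, with 3 kD dextran crossing faster than 40 kD and both far below the cell-free inserts. Occludin and ZO-1 should outline the junctions similarly in both groups.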